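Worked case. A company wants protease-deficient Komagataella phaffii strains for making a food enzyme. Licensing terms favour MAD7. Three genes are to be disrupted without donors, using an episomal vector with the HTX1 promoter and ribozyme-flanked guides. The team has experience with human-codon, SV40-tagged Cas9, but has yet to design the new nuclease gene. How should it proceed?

A successful design is available for a similar protein, inviting imitation. Parts that cooperate in one construct need not do so in another, however, and they cannot always be optimized separately.

Imitation here would yield almost no mutants, perhaps suggesting that the proteases are indispensable. For unknown reasons, the SV40 nuclear localization signal usually serves MAD7 poorly in this yeast. The host's Set7 signal gives about 20–90% editing with human-codon genes, depending on the version, yet can fail entirely with a host-optimized gene.

The team should therefore order a validated pair: an exact human-codon sequence, without reoptimization, followed in frame by Set7 and a stop codon. The developer's E. coli-optimized gene with Set7, at about 70%, is a fallback. After piloting on GUT1 with 40–70 colonies, it should try several guides per protease.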